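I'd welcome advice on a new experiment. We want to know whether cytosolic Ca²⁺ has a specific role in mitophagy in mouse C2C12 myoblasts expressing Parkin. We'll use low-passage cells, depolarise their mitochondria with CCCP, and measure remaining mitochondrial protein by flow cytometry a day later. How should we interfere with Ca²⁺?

Whatever you choose, notice that your endpoint comes at the end of a route shared with other traffic. If an intervention affects both a specialised step and something coupled to it, the two effects arrive as one number. There is a similar ambiguity in Arabidopsis petals, where days of iodide treatment lower peroxide but elevate superoxide by an unknown mechanism. Either could explain the resulting cell shapes.

For you, the coupled process is bulk autophagy. A chelator that slowed it would leave mitochondria behind and overstate their particular dependence on Ca²⁺.

Use BAPTA-AM, but don't default to 10 µM. That dose suppresses autophagic flux in Parkin-expressing RPE1 cells, where 5 µM reduces clearance with no detectable flux defect. Myoblasts may have a different window, or none. Try vehicle, 2.5, 5 and 10 µM, each with and without CCCP. Treat paired wells with or without 200 nM bafilomycin for 2 h, and calculate the difference in loading-normalised LC3-II. Take to the cytometer only those doses where that difference remains close to vehicle.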